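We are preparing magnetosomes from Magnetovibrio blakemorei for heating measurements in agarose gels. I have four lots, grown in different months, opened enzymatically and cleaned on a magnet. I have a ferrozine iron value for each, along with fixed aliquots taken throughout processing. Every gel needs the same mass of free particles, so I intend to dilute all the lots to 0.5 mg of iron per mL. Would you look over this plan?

Matching iron will match particle mass only if the lots are essentially free of intact bacteria. These follow the magnet through repeated washes, and even a 60% sucrose cushion may not remove them. They contribute trapped crystals and much additional iron, since magnetite may be just 25–45% of a cell's total.

Start with your fixed aliquots. Using a permeant DNA stain, find the fraction of cells, u, that remained whole in each lot. The ferrozine value exceeds free magnetosome iron by an estimated factor of 1 + k × u / [f × (1 − u)]. Let k, cell recovery relative to particle recovery, run from 0 to 1. Try 0.25–0.45 for the magnetite share, f, although your strain and growth conditions may differ.

With equal recovery, a lot lysed to 90% reads about 25–45% high. Your worst extraction could thus seem richest and be diluted most.

Because this estimate is unvalidated, avoid using it to adjust dilutions. Instead, inspect many low-magnification electron micrographs, homogenize and repurify any lot containing cells, and repeat the assay once they are gone.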